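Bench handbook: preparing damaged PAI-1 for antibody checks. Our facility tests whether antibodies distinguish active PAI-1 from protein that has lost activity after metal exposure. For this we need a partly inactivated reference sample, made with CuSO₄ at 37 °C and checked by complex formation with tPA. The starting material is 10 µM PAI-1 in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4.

1. Leave the stock cold and undiluted until needed, since high salt preserves activity.
2. At the last moment, add three volumes of pH-corrected, copper-containing 17 mM MOPS to two volumes of stock. This lowers ammonium sulfate to 100 mM, where about 150 µM copper halves activity in 30 minutes. Storage buffer suppresses inactivation and pushes that dose beyond 1000 µM.
3. Incubate several doses for 30 minutes at 37 °C alongside a copper-free tube, because the midpoint is approximate and sensitivity after dilution needs verifying.
4. Choose the dose by its tPA complex signal relative to that tube, which accounts for spontaneous loss.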